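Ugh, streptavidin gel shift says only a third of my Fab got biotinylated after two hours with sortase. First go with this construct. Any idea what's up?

My best bet is that the reaction is just slow or short of biotin peptide, since a third in two hours is unsurprising with wild-type sortase. Try 20 to 50 µM Fab, 1 mM glycine peptide and 20 µM wild-type enzyme (or 2 µM pentamutant) at room temperature. Use 50 mM Tris pH 7.5, 150 mM NaCl and 10 mM calcium chloride. Exchange the Fab out of PBS first, because phosphate precipitates the calcium these enzymes need.

Before spending more Fab, check whether the gel is undercounting. Leftover biotin peptide competes for streptavidin, so desalt thoroughly and rerun with two different excesses of streptavidin, added after the sample has been boiled and cooled. Score loss of the Fab band against a lane without streptavidin. On a reducing gel, only the tagged chain shifts and the two chains often overlap, so an apparent third could really be two thirds.

Next on my list is a cramped sortase motif, which is common when it directly follows the interchain disulfide. More enzyme or 37 °C may help, but the lasting fix is a flexible spacer of five to ten residues before the motif. The same spacer is worth trying if your construct has a run of aspartates or glutamates right before the motif, which can slow ligation even in a flexible tail. The motif can also be lost, through clipping during expression or hydrolysis by sortase. For clipping, add protease inhibitors and purify using a tag downstream of the motif. For hydrolysis, use more peptide and stop earlier.

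To tell these apart, sample the new reaction at 30 minutes, two hours, six hours and overnight, quenching with EDTA, ideally beside a substrate you know works. A steady climb means it needs longer, while a poor control points to the reagents. If only the Fab stalls, intact mass before and after the reaction will distinguish clipping, hydrolysis and an intact but poorly reactive motif.

If you need material this week, capture the labeled fraction on monomeric avidin after desalting, or use about three equivalents of NHS-biotin if orientation doesn't matter.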